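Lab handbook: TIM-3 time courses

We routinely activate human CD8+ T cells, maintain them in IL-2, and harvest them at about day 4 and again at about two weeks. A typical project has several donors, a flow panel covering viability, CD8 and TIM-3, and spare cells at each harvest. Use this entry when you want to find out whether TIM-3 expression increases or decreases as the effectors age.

Always measure surface and total TIM-3 side by side. Older effectors can hold most of this protein inside, beyond the reach of an ordinary stain, so the signal can drop while the cells are gaining protein.

1. Freeze a whole-cell lysate at every harvest, because you cannot go back for early material.
2. Label with CD8 antibody and a fixable viability dye, which withstands the later processing. Divide each sample into tubes marked surface and total.
3. Give both tubes saturating anti-TIM-3 for 30 minutes on ice, then wash. The cold limits internalization.
4. Fix both in 2% paraformaldehyde for about 15 minutes, wash, and permeabilize, so that processing affects them equally. Five minutes in 0.1% Triton with clone F38-2E2 is a starting point borrowed from microscopy. Verify that the epitope and dyes tolerate it.
5. Block with serum. Add the same conjugate to the total tube for 30 minutes and buffer to the surface tube. This is the step that reveals internal protein. Wash twice and acquire.
6. Process fluorescence-minus-one controls identically to establish background. They miss the extra antibody sticking caused by permeabilization, so titrate the second stain beforehand on knockdown cells or unstimulated Jurkat cells.
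7. Subtract matched backgrounds from the medians to get surface signal S and total signal T. Report S(late)/S(early) and T(late)/T(early) for each donor, since they may point in opposite directions. A declining S/T suggests an inward shift, but it is only a relative index because fixation alters binding.
8. Immunoblot the lysates, because this flow adaptation still needs validation. Rely on the blot if permeabilized staining fails. Confocal imaging confirms location, and qPCR adds support.

Evidence for the reversal is limited to a few donors and one culture system, so let your own paired measurements establish how large the gap is.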